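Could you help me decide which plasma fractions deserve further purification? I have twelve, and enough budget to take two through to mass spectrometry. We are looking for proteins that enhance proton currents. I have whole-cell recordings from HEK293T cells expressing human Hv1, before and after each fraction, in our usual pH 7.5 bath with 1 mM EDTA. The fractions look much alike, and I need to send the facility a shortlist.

Hold the shortlist until you have rescreened without EDTA. In these cells, external chelator moves Hv1 activation roughly 40 mV negative, which can leave even an activator such as albumin with nothing to add. Your best fraction could currently look blank.

1. Exchange the fractions into 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5, with no chelator or added divalent ions.
2. Using albumin as a positive control, compare plain bath, protein, 1 mM EDTA and protein with EDTA at matched pH. This tells you how much your old bath concealed.
3. Rank the fractions by their shift in half-activation voltage in plain bath, and repeat the four conditions for the leaders.
4. Try those leaders on H140A, which binds zinc poorly. A fraction that merely scavenges zinc should lose much of its effect.

Purify the two strongest that pass. How chelators shift gating is unsettled, so before calling a purified protein a ligand, test S3–S4 loop mutants and confirm association by FRET against an unrelated protein of similar mass.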